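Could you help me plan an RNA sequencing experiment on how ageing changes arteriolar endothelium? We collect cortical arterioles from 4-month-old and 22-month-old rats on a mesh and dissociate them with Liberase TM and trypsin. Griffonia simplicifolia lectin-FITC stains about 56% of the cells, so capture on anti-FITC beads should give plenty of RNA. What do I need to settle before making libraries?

Change the capture marker first, or your libraries will probably describe ageing smooth muscle. Although this lectin labels endothelium in mouse brain, in rat arteriole digests like yours it appears to bind smooth muscle and leave CD31-positive endothelium unstained. No downstream analysis can recover cells you discarded.

The evidence is limited and laboratories differ, so test an aliquot from each age with lectin-FITC, anti-CD31-PE and anti-CD11b in a third colour. Expect separate lectin-positive and CD31-positive populations. If they overlap substantially, the lectin alone cannot assign identity.

For sequencing, sort live, single, CD31-positive, CD11b-negative cells. Budget for roughly half the cells you were expecting, or fewer, and use the pilot yield to decide how many rats go into each independent pool.

Collect the lectin-positive cells lacking both antibody markers too. Compare both fractions with whole cortex by quantitative RT-PCR. Pecam1 should be enriched in your endothelial fraction, and Acta2 and Myh11 in the lectin fraction. Once that holds at both ages, prepare libraries with young and old samples balanced across batches.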